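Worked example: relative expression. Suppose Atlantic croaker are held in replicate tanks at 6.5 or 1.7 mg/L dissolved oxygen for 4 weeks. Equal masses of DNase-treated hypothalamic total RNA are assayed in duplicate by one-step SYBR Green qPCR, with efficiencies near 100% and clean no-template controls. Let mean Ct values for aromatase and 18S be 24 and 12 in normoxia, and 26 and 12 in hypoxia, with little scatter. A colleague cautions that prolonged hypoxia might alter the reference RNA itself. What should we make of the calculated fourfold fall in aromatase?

The fourfold fall stands: hypoxic fish have about a quarter as much aromatase mRNA per unit of hypothalamic RNA. ΔCt rises from 12 to 14, so ΔΔCt is 2 and relative expression is 0.25.

For the reference to have created this result, 18S would have to be four times as abundant in the hypoxic samples, appearing two cycles earlier. Instead, it reads 12 in both groups from equal RNA inputs. Since 18S already makes up a large share of total RNA, such a rise is hardly possible anyway. The whole difference lies in the aromatase Ct values, which give the same roughly 75% reduction without normalising to 18S.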